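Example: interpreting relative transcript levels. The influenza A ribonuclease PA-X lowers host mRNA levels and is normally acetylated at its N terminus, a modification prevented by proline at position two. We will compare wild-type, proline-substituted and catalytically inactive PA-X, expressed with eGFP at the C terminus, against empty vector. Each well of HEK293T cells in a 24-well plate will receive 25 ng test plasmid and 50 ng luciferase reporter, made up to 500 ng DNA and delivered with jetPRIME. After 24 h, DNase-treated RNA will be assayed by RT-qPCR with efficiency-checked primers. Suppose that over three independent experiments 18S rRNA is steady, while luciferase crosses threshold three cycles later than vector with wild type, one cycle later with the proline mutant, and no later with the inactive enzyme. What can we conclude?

With steady 18S and near-doubling per cycle, your shifts mean that about 12.5% of luciferase mRNA remains with wild type, 50% with the proline mutant and 100% with inactive enzyme.

The roughly 27 kDa eGFP tag is about as large as PA-X and could affect its activity. However, all three constructs carry it, tagged wild type still gives eightfold depletion, and the inactive fusion does nothing. The tag would have to hinder the proline mutant selectively, which is unlikely from the opposite terminus. Competition for expression machinery is also negligible, since the test plasmid is only 5% of the DNA and the inactive construct matches vector.

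A more relevant limit is that proline changes the residue as well as preventing acetylation, and could alter protein abundance. These measurements cannot separate those effects.

You can conclude that PA-X lowers reporter mRNA in a manner requiring its catalytic activity, and that the proline mutant is partly impaired, leaving fourfold more transcript than wild type while still halving it relative to vector. This supports a contribution of N-terminal acetylation to full activity, without proving that acetylation is the cause or that each mutant molecule is fourfold slower.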